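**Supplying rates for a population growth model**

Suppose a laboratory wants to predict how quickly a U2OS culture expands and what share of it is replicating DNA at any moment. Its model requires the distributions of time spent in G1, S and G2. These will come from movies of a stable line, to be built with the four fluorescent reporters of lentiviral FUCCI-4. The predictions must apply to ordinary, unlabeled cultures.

Most workers would package the plasmids unchanged and collect bright cells using the constant H1-Maroon1 signal. However, sustained lentiviral expression of that fusion can impede U2OS proliferation. A model could then fit the movies perfectly while underpredicting the growth of unlabeled cells.

The remedy is to remove the fusion at the plasmid stage. It reveals mitotic condensation, whereas the three required intervals can be read from Geminin, SLBP and Cdt1. Once the restriction map is confirmed, the SLBP vector is digested with EcoRI, and its backbone is purified, religated and sequenced. The two vectors receive different resistance genes and are packaged separately.

Sorting introduces a second possible bias. Among cells low in Geminin, those richest in both Cdt1 and SLBP are often quiescent or senescent. Collecting them as G1 adds a misleading tail of long waiting times, so the gate should follow the cycling population through moderate intensities.

The histone's effect rests on slight evidence, and its magnitude is unsettled, so no correction factor can replace this preparation. Test the fitted model against parental cell counts and DNA profiles.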